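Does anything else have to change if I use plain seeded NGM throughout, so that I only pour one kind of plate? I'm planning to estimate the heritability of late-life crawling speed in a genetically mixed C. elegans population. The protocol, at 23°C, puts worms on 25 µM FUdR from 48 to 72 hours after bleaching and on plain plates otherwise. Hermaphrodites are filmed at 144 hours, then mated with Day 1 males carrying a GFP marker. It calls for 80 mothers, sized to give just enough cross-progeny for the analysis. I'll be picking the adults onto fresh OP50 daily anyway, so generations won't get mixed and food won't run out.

Daily picking does cover the usual reason for FUdR, which is keeping offspring from overrunning the plate and being mistaken for their mothers. But a protocol using it only for that would normally keep the worms on it throughout laying. Yours gives a single day's pulse around the start of adulthood, withdraws it, and later asks those same animals to breed. The figure of 80 belongs to mothers with that history.

At 23°C, 144 hours after bleaching is about the fourth day of adulthood. Untreated hermaphrodites will have laid essentially their whole self brood by then, and their germlines and oocytes will be deteriorating. Young males can replace the spent sperm, but cannot reverse that ageing. Some mothers may also have died from internal hatching, which transferring does nothing to prevent. An early FUdR pulse stops embryos developing and suppresses germline proliferation, so it may both reduce those deaths and leave more reproductive capacity for later. I can't be sure of the size or even the direction of the net effect, since FUdR can also harm the germline, but you cannot assume that the yield will stay the same.

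That matters because 80 is only just enough. The GFP marker will keep you from confusing self and cross progeny, and fresh OP50 rules out starvation, but neither helps when a filmed mother leaves no offspring. You would discover the shortfall only after all the picking and filming. Simply adding mothers is an uncertain remedy, since you don't know how many to add, and if those still fertile are also the more vigorous crawlers, your heritability would describe a more selected subset of the population.

Going entirely plain would therefore mean measuring survival and late mating success in untreated worms and resizing the experiment. That would be worthwhile if you needed a drug-free estimate, but it is far more work than the pouring you hope to save, which amounts to one day's plates per cohort.

Pour the small batch of 25 µM FUdR plates and keep the 48 to 72 hour step.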